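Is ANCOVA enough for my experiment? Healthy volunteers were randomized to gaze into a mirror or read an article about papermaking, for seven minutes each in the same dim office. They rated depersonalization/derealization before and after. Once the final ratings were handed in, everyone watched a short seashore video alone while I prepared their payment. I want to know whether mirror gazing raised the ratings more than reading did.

The usual ANCOVA compares final ratings adjusted for baseline, and its weakness is that it understates an induction if the control also causes detachment. That can happen when controls passively watch nature footage alone in dim light, particularly with average or high trait dissociation.

Your seashore video came after the last measurement, so it cannot have affected the scores, and your controls spent the comparison period reading. Go ahead and fit `post ~ baseline + group`, check the ordinary assumptions, and report the adjusted difference with its confidence interval.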